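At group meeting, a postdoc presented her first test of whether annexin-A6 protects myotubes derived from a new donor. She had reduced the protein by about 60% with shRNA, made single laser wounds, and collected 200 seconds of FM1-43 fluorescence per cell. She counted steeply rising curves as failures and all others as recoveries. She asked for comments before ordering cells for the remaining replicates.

The weak point is treating everything short of a steep rise as recovery. At this level of depletion, about half the curves may be indeterminate, and some of those cells may die after filming stops.

For the next replicates, she should plate on gridded glass and add the shRNA roughly eight hours into differentiation, since depleting annexin beforehand can prevent fusion. She should photograph and number the targets, wound them, and find the same squares an hour later. Her primary result should be the number missing divided by the total wounded, compared with scrambled controls. Every target counts, regardless of its curve. The dye results belong alongside, labeled repaired, unrepaired, or undetermined, without assuming that undetermined means failed.

Other groups' findings are mixed, so she needs to test the endpoint in this donor's cells. Unwounded neighbors should persist in both conditions, and a viability dye should confirm that attached cells are alive. If silencing loosens cells or dead cells cling to the glass, disappearance will not measure failed repair.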